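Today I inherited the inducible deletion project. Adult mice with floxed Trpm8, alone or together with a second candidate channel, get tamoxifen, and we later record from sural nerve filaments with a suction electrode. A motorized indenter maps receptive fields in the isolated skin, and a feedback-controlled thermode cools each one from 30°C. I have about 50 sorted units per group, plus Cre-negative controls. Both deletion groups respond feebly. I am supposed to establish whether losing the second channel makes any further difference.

The automation doesn't change how units get into this dataset: the indenter has to find them first. With 50 units, an unseen class could be as common as 3/50, or 6%. It could respond perfectly well to indentation and simply never have come up. If it fires hard to cold and needs the second channel, I would underestimate what survives the single deletion and wrongly call the groups equal.

So the main job is a second search, using cold itself, in all three groups.

1. I'll keep the skin at 33–35°C with faster perfusion for quick rewarming. Our 30°C may already be below the threshold of the fibers I want.
2. I'll divide filaments until each carries C-fiber activity and one to five mechanical fields, and use those to set a gain that shows small spikes.
3. I'll sweep a 1 cm³ piece of ice slowly over the corium without contact, watching for an immediate burst that subsides when I move away.
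4. At each hit, I'll isolate the field with a ring, verify a single unit, allow rewarming and ramp to about 7°C in 60 seconds.
5. Then I'll indent it, because ice picks up nociceptors as well as pure thermoreceptors.
6. Every filament goes in the log, silent and multi-unit ones too. Incidence is positive filaments over filaments tested, and I'll budget 100 or more per deletion group.

I'll compare spike count, peak rate, threshold and static fraction, meaning near-plateau spikes over total spikes, with the window taken from the temperature trace. Plots get split by search method before any pooling.

The percentage of responders still comes solely from indenter-found units, all cooled, and I need a set at the new baseline. Even with equal effort, a difference of a few fibers is only suggestive, so I'll also try blocking the second channel.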